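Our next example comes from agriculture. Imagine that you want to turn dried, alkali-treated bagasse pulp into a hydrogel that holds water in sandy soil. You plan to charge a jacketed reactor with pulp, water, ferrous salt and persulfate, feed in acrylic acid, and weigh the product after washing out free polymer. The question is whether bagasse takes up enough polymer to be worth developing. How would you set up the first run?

Stir the pulp in its reaction water for 24 h at room temperature before adding any reagents. For dried, mercerized citrus cellulose with methyl acrylate, iron and persulfate, that step turns roughly 2% mass gain into more than 80%. With that fiber soaked, distilled monomer and a condenser, neither excluding air nor cutting iron helps.

Bagasse and acrylic acid may behave differently, but a same-day run alone could make you reject a useful pulp. So begin with two soaked portions and two freshly dispersed ones, and keep the extra day if it clearly raises the gain.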